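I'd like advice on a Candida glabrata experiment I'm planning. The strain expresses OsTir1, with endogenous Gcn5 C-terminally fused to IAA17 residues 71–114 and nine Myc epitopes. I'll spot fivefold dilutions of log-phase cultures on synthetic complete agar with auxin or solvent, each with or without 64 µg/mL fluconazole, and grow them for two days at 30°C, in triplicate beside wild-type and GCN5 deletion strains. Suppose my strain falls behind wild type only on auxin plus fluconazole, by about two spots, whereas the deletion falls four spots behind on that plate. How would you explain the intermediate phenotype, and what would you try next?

Two fivefold spots represent roughly a 25-fold defect, against roughly 600-fold for the deletion. A degron leaves a balance between synthesis and destruction, and a small remaining pool of an enzyme such as Gcn5 can support considerable acetylation. Cells spotted without pretreatment also begin with their full supply.

The tag could itself weaken Gcn5, but an impairment large enough to explain two spots should appear on fluconazole with solvent, where the strain matches wild type. Auxin could also add to fluconazole stress, but wild type shares that plate, so a general drug interaction is already accounted for.

The likeliest explanation is therefore real but incomplete auxin-induced loss of Gcn5 function. The next step is an anti-Myc immunoblot time course in the same medium with auxin, with and without fluconazole, including late samples to detect recovery. Spotting should then be repeated after a few hours of auxin pretreatment and across several auxin concentrations, ideally including the untagged OsTir1 parent. Movement towards the deletion phenotype would support residual Gcn5 as the cause. If depletion plateaus, OsTir1-F74A with 5-adamantyl-indole-3-acetic acid is a sensible alternative, although even a barely detectable pool may keep the phenotype short of a null.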